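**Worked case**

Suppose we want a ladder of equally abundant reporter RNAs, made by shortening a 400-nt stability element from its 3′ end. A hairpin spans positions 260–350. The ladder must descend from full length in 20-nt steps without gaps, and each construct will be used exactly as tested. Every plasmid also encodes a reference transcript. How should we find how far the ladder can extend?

Differences in DNA delivery are handled by the reference transcript. The cuts may, however, enter a fold, and residual pieces can suppress activity that further cutting restores. Shortened beta-spectrin similarly binds a partner far better after losing another helix, probably through unmasking.

A hairpin remnant might likewise disable this RNA, making dispensable sequence appear necessary. But we are making no claim about necessity. The ladder allows no gaps, so its first inactive member ends it, whatever the cause and whatever happens further in.

Trim in 20-nt steps, comparing normalised RNA with the full-length reporter. Stop at the first reproducible fall, and keep all the preceding constructs.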